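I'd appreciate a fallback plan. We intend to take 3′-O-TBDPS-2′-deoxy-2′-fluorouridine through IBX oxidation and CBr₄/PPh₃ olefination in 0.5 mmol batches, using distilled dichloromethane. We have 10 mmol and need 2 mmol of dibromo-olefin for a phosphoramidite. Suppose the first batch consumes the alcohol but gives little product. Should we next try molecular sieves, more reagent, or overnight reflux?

All three options adjust the surroundings, while the intermediate still carries an exposed group that could react with it. When a molecule's preferred shape encourages that kind of encounter, the loss comes from within, and outside adjustments may achieve very little.

Your fluorine favors a C3′-endo sugar, and the working hypothesis is that this lets the aldehyde react with uracil. This substrate is reported to give a highly polar product that neither heat nor time converts, although thymidine behaves well. Successive optimizations would probably just drain your stock.

Benzoylate N3 instead, preferably from the first batch. Put dimethoxytrityl on the 5′-hydroxyl so that it isn't esterified. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours, work up, and detritylate for an hour with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents). Check that the imide NH has disappeared, then oxidize and olefinate, expecting 50–55% for the pair. Allowing for protection losses, carry about 6 mmol of tritylated material forward to obtain your 2 mmol.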